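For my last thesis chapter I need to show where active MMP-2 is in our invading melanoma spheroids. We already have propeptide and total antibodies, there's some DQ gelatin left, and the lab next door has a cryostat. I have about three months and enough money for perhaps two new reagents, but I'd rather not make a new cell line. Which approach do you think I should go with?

I'd use in situ zymography with your DQ gelatin on unfixed cryosections, alongside total MMP-2 staining, and spend the money on showing specificity. DQ gelatin is also cut by MMP-9 and other proteases, while antibodies alone can't establish activity, since MMP-2 that has lost its propeptide may still be inhibited by TIMPs.

Embed the spheroids in their matrix in OCT, freeze and cut at 8 to 10 µm. Overlay with 50 to 100 µg/ml DQ gelatin in 1% low-melting agarose, made in 50 mM Tris pH 7.5, 150 mM NaCl and 5 mM calcium chloride. Incubate in a dark, humid box at 37°C, trying 2, 6 and 18 hours. Stain adjacent sections with both antibodies, looking for activity where the propeptide/total ratio is low. A hidden propeptide epitope could also lower that ratio, so stain cells showing only pro-MMP-2 on a blot (try your monolayers), and don't read the mismatch as cleavage if they show it too.

Three controls would make it convincing:

- Buy an MMP-2 siRNA pool with a non-targeting control, and transfect the day before forming spheroids. This needs no new line, but check that knockdown lasts through invasion.
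- Make your second purchase GM6001, used at 25 to 50 µM in both a preincubation and the overlay, to show that the signal comes from metalloproteinases. If money runs short, use 20 mM EDTA without calcium.
- Run a non-reducing gelatin zymogram on pooled spheroids to separate pro-MMP-2 (72 kDa) from the active form (about 62 kDa) and reveal any MMP-9.

Allow a month for sectioning and knockdown, a month for three independent experiments, and the rest for repeats. Test the old DQ gelatin with collagenase first, and practise on spare gels, because collagen tears easily. Wash out serum before freezing, as it carries both gelatinases and inhibitors.

If sections still lose the invading cells after three weeks, mix about 25 µg/ml DQ gelatin into the matrix and image live with the same controls. That preserves the invasion front, although it shows accumulated cleavage. Either way, signal lost on knockdown lets you claim MMP-2-dependent gelatinase activity.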